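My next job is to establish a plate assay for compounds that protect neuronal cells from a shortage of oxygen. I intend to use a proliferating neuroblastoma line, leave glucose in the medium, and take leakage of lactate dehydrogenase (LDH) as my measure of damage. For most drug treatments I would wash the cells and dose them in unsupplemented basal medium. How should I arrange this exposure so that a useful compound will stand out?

Protection can only be measured if untreated cells are injured, and that injury can depend on serum. In SK-N-SH cells with glucose, leaving serum out removes most hypoxic damage, probably because cells at rest devote less ATP to building proteins. My habitual wash into basal medium could therefore erase my signal.

I'll start with 10% fetal calf serum in deoxygenated medium and allow 48 to 72 hours in 95% N2/5% CO2. Since published results are mixed and my line may differ, I'll first seed equal numbers with and without serum, in both hypoxia and air. I'll read LDH daily for three days, with separate blanks and lysis maxima because serum contributes LDH and changes growth. If nothing is injured, I'll look at leaks, timing and growth state.

Cycloheximide at 5 µg/mL will be my protection control, and I'll test hits for slowed protein synthesis. If injury above normoxia is clear and at least as large without serum, I can omit it. If serum gives more, it stays in throughout.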